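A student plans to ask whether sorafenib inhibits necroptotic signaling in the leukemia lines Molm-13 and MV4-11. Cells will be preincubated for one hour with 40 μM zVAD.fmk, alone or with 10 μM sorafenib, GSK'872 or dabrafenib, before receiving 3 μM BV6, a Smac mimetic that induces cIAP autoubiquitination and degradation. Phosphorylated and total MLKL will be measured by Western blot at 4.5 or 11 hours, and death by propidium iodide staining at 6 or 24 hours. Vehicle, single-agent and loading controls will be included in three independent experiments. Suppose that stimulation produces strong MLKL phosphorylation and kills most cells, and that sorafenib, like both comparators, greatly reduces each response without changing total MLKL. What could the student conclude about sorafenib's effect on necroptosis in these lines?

Your two readouts cover both the signal and its outcome, so I would look at whether doses or timing could lower them misleadingly. BV6 at 3 μM is far above its nanomolar affinity for cIAPs and typically depletes them within an hour or so. Autocrine TNF and MLKL phosphorylation then build over hours, with membrane rupture following. Your sampling times fit that sequence, and the strong stimulated response shows that neither BV6 nor zVAD is limiting.

Both lines carry FLT3-ITD, so sorafenib's own toxicity deserves a thought. Assuming ordinary serum-containing medium, 10 μM might leave roughly a few hundred nanomolar to a micromolar free, against low nanomolar potency at FLT3. That target will be saturated, and cells could be lost before they can signal. However, the resulting apoptosis takes many hours and is restrained by zVAD. It would also raise propidium iodide staining, whereas you see less staining with total MLKL preserved. Toxicity might understate the rescue at 24 hours, but it cannot plausibly explain it, and your single-agent controls will show its size.

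The same dose does limit what you can say about the target. Sorafenib could inhibit RIPK1 or RIPK3, but an hour's head start is also enough to shut down FLT3 signaling and potentially reduce the TNF production on which BV6 relies. Interference with cIAP loss is less likely, given the large excess of BV6. Any of these would give the same blot, and matching the comparators doesn't distinguish them, but each would still suppress the induced pathway.

The student can conclude that 10 μM sorafenib inhibits BV6/zVAD-induced necroptosis in both lines, acting at or upstream of MLKL phosphorylation without depleting MLKL. Claiming direct RIPK1 or RIPK3 inhibition would need more evidence, such as confirmed cIAP loss, protection despite added TNF, and a kinase or target-engagement assay.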